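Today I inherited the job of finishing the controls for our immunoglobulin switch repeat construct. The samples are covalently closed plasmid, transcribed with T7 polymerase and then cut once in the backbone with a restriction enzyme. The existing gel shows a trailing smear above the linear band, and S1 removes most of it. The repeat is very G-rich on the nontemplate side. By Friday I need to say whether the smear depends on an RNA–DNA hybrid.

I need a treatment that removes hybridized RNA, so RNase H is the natural choice. Can I expect the DNA to close up afterward?

That expectation can fail when the hybrid starts at a break in the nontemplate strand. The displaced strand then has a free end and can pair with itself, leaving the template exposed after the RNA is gone. S1 cutting can actually rise. But these plasmids were covalently closed during transcription, and the later cut is out in the backbone. There is no loose end at the repeat, however well its sequence might fold. I can use the ordinary control and read it in the ordinary way.

First, I will prepare untranscribed plasmid and put it through the same restriction digest and cleanup. I will check that linearization is complete, since S1 can attack unpaired regions in leftover supercoiled DNA.

Second, I will try a short S1 dilution series on that material and pick a dose that spares the linear band.

Third, I will incubate transcribed and untranscribed DNA with RNase H or its buffer. I will save an aliquot of each, then split the rest for incubation with or without S1. That makes eight lanes.

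Fourth, I will stop the reactions with EDTA, deproteinize them and load equal amounts on native agarose. I will stain after the run and measure the smear as a share of each lane.

Finally, I will add S9.6 to the saved aliquots to see whether RNase H has eliminated the supershift.

A hybrid-dependent smear should collapse into the linear band with RNase H, and the treated DNA should resist S1 about as well as untranscribed DNA does. If the smear and supershift both survive, I will test the enzyme before interpreting anything. If both go, my answer on Friday is yes.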